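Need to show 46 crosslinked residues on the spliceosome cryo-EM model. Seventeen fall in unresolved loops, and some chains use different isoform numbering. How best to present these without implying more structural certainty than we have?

I'd show the 29 resolved residues on the structure, mark the 17 unresolved ones by loop without giving them coordinates, and put all 46 on linear domain diagrams alongside.

1. Fix the numbering first, since it may change which sites are resolved. Align each searched isoform to the full deposited chain sequence, using SIFTS for the UniProt to PDB mapping. Check that the whole peptide matches, because one offset per chain can fail after an alternative exon. Sites absent from the modelled isoform belong only on the diagram.

2. Draw resolved sites as Cα spheres on a pale cartoon in ChimeraX or PyMOL. Inspect the density at each, and use a lighter colour for backbone-only or rigid-body docked regions, which are common at the spliceosome periphery.

3. Show unresolved loops as dashed lines between the flanking modelled residues, labelled with the range and number of sites. For missing termini, label the last modelled residue. Avoid spheres on these anchors, since readers will take them for crosslinks.

4. On the diagrams, shade unmodelled stretches and use filled markers for resolved sites and open ones for the rest. Use a bracket wherever the spectra localise a crosslink only to several residues.

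5. Provide a supplementary table giving isoform accession, peptide, searched position, PDB ID, chain, model position, localisation confidence and resolved status. Say whether you use author or mmCIF label numbering, as they often differ.

The legend could read: "Spheres mark crosslinked residues present in the model. Dashed lines indicate unmodelled segments containing crosslinks and do not represent their conformation." Name the splicing state too, since your sample may contain states that the model doesn't.

If the overview gets crowded, use close-ups by subcomplex. If one loop is central to your argument, check whether another spliceosome structure resolves it, or show an AlphaFold prediction in a separate, labelled panel coloured by confidence.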